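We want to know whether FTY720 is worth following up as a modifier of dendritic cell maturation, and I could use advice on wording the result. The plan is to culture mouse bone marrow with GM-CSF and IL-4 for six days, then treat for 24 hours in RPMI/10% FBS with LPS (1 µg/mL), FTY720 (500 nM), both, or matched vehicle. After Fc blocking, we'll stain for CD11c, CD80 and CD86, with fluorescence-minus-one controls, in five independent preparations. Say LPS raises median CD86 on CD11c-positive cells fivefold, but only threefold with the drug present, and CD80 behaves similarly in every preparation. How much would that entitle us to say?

My first question is whether the lower staining could reflect damaged cells, since no viability dye is listed. FTY720 can kill cells, but that generally takes several micromolar, and 10% serum binds much of this lipophilic drug. Shifting the median this far would require substantial injury or selective loss, which I think unlikely at 500 nM. A viability dye and cell counts would confirm that cheaply.

I also wonder whether the fold change could shrink because the drug raises baseline expression. The drug-only arm answers that, and I would express all four groups relative to the same vehicle control. On that basis, fivefold versus threefold means a 40% lower signal, or half the LPS-induced increase.

Finally, these cultures contain both dendritic and macrophage-like CD11c-positive cells, and CD86 is often bimodal. A lower median could therefore mean fewer cells responding or less protein per cell. I would look at the histograms, but either pattern would still be a drug effect on the response of this population.

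I think the result would justify follow-up, and I would write: "FTY720 (500 nM) attenuated LPS-induced upregulation of CD80 and CD86 on CD11c-positive mouse bone marrow-derived cells in five independent preparations, with CD86 induction falling from fivefold to threefold, consistent with partial inhibition of phenotypic maturation." It would not yet establish reduced T-cell priming, tolerance or an S1P receptor mechanism. I would next run a dose response with MHC II and cytokine measurements, followed by a T-cell stimulation assay after washing out the drug.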